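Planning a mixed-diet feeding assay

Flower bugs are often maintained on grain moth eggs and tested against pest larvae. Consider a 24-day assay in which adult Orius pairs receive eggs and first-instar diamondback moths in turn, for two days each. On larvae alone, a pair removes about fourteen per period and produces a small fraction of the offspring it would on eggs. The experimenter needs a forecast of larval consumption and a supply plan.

Consumption figures come from counting the prey left after a fixed interval, so they record the predator's hunger as well as its ability to kill. Bugs held on poor prey are permanently undernourished. Bugs recently given eggs seem able to bridge two days on reserves, and leave most larvae alone. A lightly discounted baseline can therefore be two to three times too high.

Where fecundity differs greatly between foods, forecast consumption per larval period as r × B, with B the larvae-only figure and r initially 0.3. Here that is about four larvae, or 25 over six periods. Exclusive feeding would give 168 over twelve, so halving availability leaves about 15% of the intake.

Base supply on the number offered: twenty per period requires 120 per alternating pair. Give the larvae-only group the same number per dish.

The starting ratio is not widely established. Check it over several cycles, recording predator deaths and correcting for larvae lost without predators. Expect a higher value with longer gaps, preferred prey, foods of similar quality or predators with small reserves.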